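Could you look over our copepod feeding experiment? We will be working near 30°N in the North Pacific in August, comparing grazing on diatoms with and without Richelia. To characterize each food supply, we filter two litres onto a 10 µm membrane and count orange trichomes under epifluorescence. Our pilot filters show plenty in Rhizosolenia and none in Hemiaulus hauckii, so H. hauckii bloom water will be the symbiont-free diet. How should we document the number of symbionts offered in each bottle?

Richelia in these H. hauckii blooms can fluoresce only red, like the host's chloroplasts, and optical interference from a membrane hides it. Nearly every cell in your control diet could therefore carry symbionts. Settle that before assigning treatments.

1. Tow gently wherever you collect food, and mount the living catch in seawater on glass.
2. Count H. hauckii cells from many chains, then press the coverslip to crush them slightly and tease their contents apart.
3. Using optics that pass red emission, score any host containing a trichome with a terminal heterocyst as positive. Record colour and heterocyst number. Accept negatives only after dispersal, and list unreadable cells separately.
4. Count hosts per litre on filters of the feeding water. Multiply by the positive fraction of scored hosts, mean heterocysts per positive host and bottle volume in litres to obtain heterocysts offered.

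Your direct counts still serve for Rhizosolenia. The evidence for hidden symbionts comes from one region and populations may vary, so check every collection. If the crushed cells contain Richelia, you need another control diet.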